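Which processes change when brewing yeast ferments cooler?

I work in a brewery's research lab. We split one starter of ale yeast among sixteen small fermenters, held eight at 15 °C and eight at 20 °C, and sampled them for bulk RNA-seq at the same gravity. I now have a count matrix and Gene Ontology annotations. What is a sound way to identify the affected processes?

With one shared starter, check dispersion in edgeR before picking a test. Around 0.01 or under, heavily transcribed genes get extreme signal-to-noise scores that disappear when samples are permuted, so default gene-set enrichment analysis (GSEA) returns spurious categories despite good replication.

Score normalized counts as (cool mean − warm mean)/(cool SD + warm SD), and view the scores by expression level. Does their range keep expanding above a few dozen reads? Then feed the whole signed ranking to preranked GSEA with classic weighting, which uses ranks alone. Co-regulation can still overstate significance, so seek agreement from camera.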